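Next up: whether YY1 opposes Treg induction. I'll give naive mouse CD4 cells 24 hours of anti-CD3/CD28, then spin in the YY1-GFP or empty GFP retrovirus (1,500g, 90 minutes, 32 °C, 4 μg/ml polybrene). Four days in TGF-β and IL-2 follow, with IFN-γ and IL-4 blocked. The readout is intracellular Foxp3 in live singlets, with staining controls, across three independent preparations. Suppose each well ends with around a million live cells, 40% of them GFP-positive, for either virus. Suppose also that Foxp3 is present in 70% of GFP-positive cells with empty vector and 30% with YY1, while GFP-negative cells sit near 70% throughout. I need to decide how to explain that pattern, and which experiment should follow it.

I first want to know whether YY1 could be removing Foxp3-positive cells instead of preventing their appearance. Each well has about 400,000 GFP-positive cells. With empty vector, 280,000 express Foxp3 and 120,000 do not, while with YY1 those numbers reverse. Selective loss alone would shrink the GFP-positive population, so it would need an almost exactly compensating expansion of Foxp3-negative cells. That is possible, but much less likely than a change in differentiation.

I also wonder about fixation, since Foxp3 staining buffers can leach GFP and misclassify transduced cells. But both viruses give 40% GFP-positive cells, and substantial spillover of YY1 cells would pull the GFP-negative group below 70%, which hasn't happened. Those unaffected neighbours also argue against a secreted inhibitor or depleted TGF-β, while the empty vector controls for infection itself.

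I would therefore explain the pattern as cell-intrinsic inhibition of TGF-β-driven Foxp3 expression by overexpressed YY1. It doesn't yet tell me whether YY1 acts directly on the gene, or whether endogenous levels do the same.

Next I would sort GFP-positive cells from both groups about one and two days into TGF-β treatment and measure Foxp3 mRNA and Smad2/3 phosphorylation, alongside YY1 and Smad3 occupancy at the Foxp3 promoter and CNS1 enhancer. Reduced phosphorylation would point upstream, whereas intact signalling with less transcript and YY1 bound at the locus would favour direct repression. Partial YY1 knockdown at suboptimal TGF-β would then test whether the endogenous protein restrains induction.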